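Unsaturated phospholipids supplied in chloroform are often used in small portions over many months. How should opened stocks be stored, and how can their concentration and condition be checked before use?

Store opened stocks at -20 °C in the dark under argon or nitrogen, in glass with PTFE-lined caps, and aim to use them within three to six months. Aliquot on first opening, warm before uncapping, and transfer with glass syringes, since chloroform leaches plastics.

- Check concentration by phosphate assay, or vacuum dry and weigh a few milligrams. Weighing vials between uses reveals evaporation.
- Check hydrolysis by silica TLC in chloroform/methanol/water (65:25:4), looking for lysolipid below the main spot and fatty acid above.
- Check oxidation in ethanol against fresh lipid, looking for increased absorbance at 234 nm. Monounsaturated lipids such as POPC need a peroxide assay instead.

Evaporation alone just means correcting the concentration, but replace anything showing yellowing, extra spots or oxidation.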